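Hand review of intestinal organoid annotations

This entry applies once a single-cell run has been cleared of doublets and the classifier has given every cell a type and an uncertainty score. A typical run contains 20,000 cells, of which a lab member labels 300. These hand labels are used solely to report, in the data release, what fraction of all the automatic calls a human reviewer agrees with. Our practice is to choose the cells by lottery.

1. Confirm what the labels are for. When they train a classifier, favor the most uncertain cells, because settling for a band near the 75th percentile can be worse than choosing randomly. Here they only estimate overall agreement, so the ordinary random draw is correct.

2. Draw 300 barcodes with equal probability from the whole filtered run, and save the seed. Ignore the uncertainty scores, since selecting the hardest cells would usually understate agreement.

3. Conceal the automatic calls during review, so that they cannot sway the reviewer.

4. Keep ambiguous cells in the sample and record them as unconfirmed. Swapping them for easier cells would inflate the result.

5. Report agreement as a = matches/300, with standard error √[a(1 − a)/300]. This shows readers how much the figure could vary between draws.

6. State how many cells of each type were reviewed. Abundant types dominate a random sample, so high overall agreement says little about scarce ones such as tuft cells.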